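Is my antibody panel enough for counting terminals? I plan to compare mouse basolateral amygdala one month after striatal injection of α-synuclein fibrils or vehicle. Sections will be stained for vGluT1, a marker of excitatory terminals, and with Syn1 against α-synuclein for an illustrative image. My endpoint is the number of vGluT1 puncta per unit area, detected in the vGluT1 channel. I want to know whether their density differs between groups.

Keep your panel and count the vGluT1 puncta as planned.

An extra antibody is needed in this model when the endpoint is the share of terminals containing α-synuclein. A month after seeding, Syn1 labels around one in four amygdala vGluT1 terminals, while Syn9027, directed at another part of the protein, labels around three in four. Your count never uses the α-synuclein channel, so a terminal is included whether Syn1 lights it up or not. In this region at that time, vGluT1 terminal density is unchanged by seeding, even though α-synuclein staining falls.

Process both groups together and image matching levels of the amygdala with identical settings. Code the files so that you cannot tell the groups apart, then run the same vGluT1 detection on every image. Divide the number of puncta by the area analysed, average the fields within each mouse, and compare groups using one value per animal.

Caption the illustration as Syn1 staining, and report vGluT1 puncta per unit area as your result.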